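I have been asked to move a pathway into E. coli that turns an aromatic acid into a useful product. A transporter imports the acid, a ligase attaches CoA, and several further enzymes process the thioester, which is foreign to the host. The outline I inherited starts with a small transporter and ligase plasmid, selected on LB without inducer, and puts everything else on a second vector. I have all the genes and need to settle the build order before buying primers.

Starting small is tempting, but what would that first plasmid do inside a cell? The promoter will leak, so I will have some of both proteins. Yeast extract contains traces of benzoate derivatives, so they may have substrate too. Nothing would break down their product. The CoA pool is small, and even a trickle into a dead end could empty it. I might recover only broken constructs.

The change that matters most, then, is to have a consuming enzyme present by the time those two genes meet. The bigger plasmid may well be the easier one.

First, I will go through every plasmid map, including temporary intermediates, and flag any with uptake and activation but no way to free CoA. I will count undefined medium ingredients as substrate.

Second, I will choose an enzyme that releases CoA or makes an easily hydrolyzed thioester. Our next pathway enzymes are my first choice, provided E. coli supplies their cosubstrates. A sluggish one may do, since it only has to keep up with traces.

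Third, I will put it on the same plasmid, before or during the assembly that joins transporter and ligase. A duplicate on the second vector is unlikely to matter.

Fourth, if any version without it keeps failing, I will redesign instead of sequencing more colonies. Tighter repression and defined medium are sensible but untested fallbacks.

Finally, I will check both activities, because losing either could also let a clone survive. I will assay thioester formation, then compare growth with a transporter-free control across acid concentrations, with and without inducer. Extra sensitivity would indicate uptake, and sensitivity without inducer would reveal leak.

I should remember that the support is qualitative and confined to benzoate, and that CoA depletion is an inference. Plating the two-gene assembly on both defined and rich media would help me test it.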